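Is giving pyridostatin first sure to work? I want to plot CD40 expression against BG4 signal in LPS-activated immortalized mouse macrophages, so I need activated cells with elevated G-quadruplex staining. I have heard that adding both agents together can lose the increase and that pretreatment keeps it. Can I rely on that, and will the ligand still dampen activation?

Yes, pretreatment preserves the BG4 increase in the mouse macrophage line where simultaneous LPS is known to abolish it. Give 25 µM pyridostatin for 4 h, followed by 200 ng/ml LPS for 4 h. Include vehicle pretreatment, and confirm activity in your own line with ligand versus vehicle in unstimulated cells.

Whether this longer schedule suppresses cytokines or keeps cells healthy remains unsettled, so measure both along with CD40. A correlation with BG4 would not show that G-quadruplexes control CD40. Use the sequential schedule and build your plot from viable cells.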